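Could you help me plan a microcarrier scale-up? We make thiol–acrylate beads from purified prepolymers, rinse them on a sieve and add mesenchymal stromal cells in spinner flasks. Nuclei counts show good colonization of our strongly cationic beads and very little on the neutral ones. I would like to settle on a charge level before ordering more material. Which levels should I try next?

Keep your current levels and test bead processing first. Purified ingredients can still yield gels that suppress colonization, probably through leachable residues, while strong charge conceals this.

Dialyze finished beads of each formulation against excess water for several days, with daily changes. Disinfect and equilibrate them alongside rinsed beads, then seed equal surface areas together. Compare cationic-to-neutral cell density ratios at days 3 and 7. If neutral beads recover and the ratio nears one, you do not need charge. Evidence from other cultures is limited, so run this in small spinners before ordering.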